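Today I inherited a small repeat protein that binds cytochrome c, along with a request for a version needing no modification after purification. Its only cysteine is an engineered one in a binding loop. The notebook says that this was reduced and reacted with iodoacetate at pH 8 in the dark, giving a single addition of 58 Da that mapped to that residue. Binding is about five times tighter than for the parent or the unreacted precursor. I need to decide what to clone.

Glutamate is the obvious candidate, since carboxymethylcysteine also carries a carboxylate on a flexible arm. Is there any reason to distrust that choice?

There would be if the side chain had been installed by adding a thiol to dehydroalanine. The alpha carbon loses its configuration along that route, and the product is a mixture of D and L forms. An improvement could then belong to the D form, or to a loop disturbed by the reactions, and I would plan on continuing the chemistry until an encoded version proved itself.

But this sample was made with iodoacetate. The cysteine sulfur displaces iodide, and no bond to the alpha carbon is broken. The residue began as L and remains L. Mapping also puts the only addition at the intended site. I can read this as an ordinary side-chain effect and follow my usual routine.

1. I will clone the glutamate mutant. I will make aspartate at the same time, because it costs little and tells me whether the reach of the charge matters.
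2. I will sequence both constructs and purify them alongside the parent, so that differences in preparation do not confuse the ranking.
3. I will confirm intact masses and run size exclusion, since aggregates could distort the apparent affinity.
4. I will measure both mutants, the parent and the existing alkylated sample in the same buffer. Cytochrome c is strongly positive, so the salt concentration has to be constant for a fair comparison.
5. I will scale up the better mutant if it meets the affinity we need.

Glutamate is somewhat shorter than the modified cysteine, so I will not promise an identical binding constant. If it falls short, side-chain geometry is the first explanation I will consider. Nothing here calls for investigating epimers, and I can order the primers today.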